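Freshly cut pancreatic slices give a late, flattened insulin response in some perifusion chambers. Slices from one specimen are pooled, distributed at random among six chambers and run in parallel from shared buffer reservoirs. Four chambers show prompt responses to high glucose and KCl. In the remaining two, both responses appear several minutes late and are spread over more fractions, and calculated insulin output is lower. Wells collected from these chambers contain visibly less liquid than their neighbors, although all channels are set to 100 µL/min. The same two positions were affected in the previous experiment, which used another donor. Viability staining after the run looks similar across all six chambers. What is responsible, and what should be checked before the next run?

Those two channels are almost certainly delivering less than 100 µL/min. Slow flow delays the arrival of each stimulus and prolongs washout, while calculating output from the nominal rate or a partly recovered volume makes the secretion figures unreliable. Recurrence at the same positions with another donor points to the hardware.

The likely causes, in order, are:

1. The pump tubing is worn, the wrong bore or poorly clamped. Reseat the cassettes, check their tension and replace the tubing, ideally on all six channels so that they match.
2. A line is partly blocked. Look for kinks, agarose or tissue on the chamber filters, and deposits in valves and outlet needles. Flush with warm water or replace the part.
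3. A connection is leaking or admitting air. Check seals and fittings, then reprime with prewarmed buffer to limit bubbles.

To locate the fault, run the assembled system without tissue and collect from each channel into preweighed tubes for ten minutes. Each should gain about 1.0 g, and agreement within about 5% is a reasonable target. Repeat with the two suspect chambers bypassed. If flow recovers, the fault is in the chamber or its fittings. Otherwise, swap lines with a good pump position. A fault that follows the line implicates the tubing, while one that stays implicates the cassette, rollers or valve. If it persists, use the four good positions until the instrument is serviced.

Before loading slices, confirm flow from every reservoir and send a dye pulse through to check that arrival and washout match. If a delay remains at the correct flow, look for longer tubing or extra chamber volume.

For the existing runs, recalculate output as concentration multiplied by actual fraction volume, divided by collection time, if those volumes are recoverable. This cannot undo the smearing or recover leaked insulin, so exclude both channels from the kinetic analysis in both experiments.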